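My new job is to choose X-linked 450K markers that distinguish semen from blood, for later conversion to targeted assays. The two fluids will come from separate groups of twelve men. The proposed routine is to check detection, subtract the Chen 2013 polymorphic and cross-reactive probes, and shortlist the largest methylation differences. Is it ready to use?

Unequal sex ratios would ordinarily worry me in an X comparison, but every donor is male. What gives me pause is that my entire search sits within one compartment of a genome-wide screen. If the screen bypassed that compartment, I'd get back everything I put in and assume that it had all qualified.

With Chen's polymorphic list, that is the outcome. It names no X or Y probes, though its cross-reactive partner does, and the reference release is probably responsible. With small, separate donor groups, an unevenly distributed allele could exaggerate a fluid difference, and I'd develop an assay that fails in some men.

The routine needs one repair. Since these lists vary in sex-chromosome coverage, I'll disregard their overall removal rates and tally their entries chromosome by chromosome against the manifest. I'll use a recent annotation that includes X, set the allele frequency threshold at 1%, and look for approximately 150–180 X exclusions before drawing up the shortlist.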